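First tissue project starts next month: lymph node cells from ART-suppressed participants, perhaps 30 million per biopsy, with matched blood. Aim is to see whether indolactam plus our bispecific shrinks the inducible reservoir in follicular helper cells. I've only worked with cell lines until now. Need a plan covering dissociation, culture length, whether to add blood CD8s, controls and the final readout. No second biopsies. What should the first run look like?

Make the first run a rehearsal on uninfected tonsil, with some cells infected in vitro, and commit a biopsy only once recovery and killing look reliable.

Process nodes fresh, teasing them through a 70 micron strainer into cold medium with DNase, since digestion can strip CXCR5. Count CXCR5-high, PD-1-high CD4s immediately, expecting perhaps a few hundred thousand to a million. Sort them before treatment, because indolactam changes their markers and lowers CD4.

Add autologous blood CD8s at 1:1, as node CD8s tend to be less cytotoxic. Prioritise indolactam plus bispecific, indolactam plus control bispecific, and vehicle, with four to six round-bottom wells of about 50,000 Tfh each. Run these plus single-agent arms on blood CD4s. Pulse overnight at a dose titrated on tonsil, wash, then coculture for three days, with antiretrovirals and 10 to 20 U/mL IL-2 throughout. Tfh survive longer cultures poorly.

Remove the CD8s, rest overnight, count survivors and restimulate equal numbers from every arm with PMA/ionomycin for 24 hours. Measure cell-associated HIV RNA, banking DNA and supernatant. Confirm in rehearsal that indolactam-treated cells still respond, because refractoriness mimics clearance.

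Every biopsy still needs its vehicle arm, since indolactam alone lowers restimulated RNA in some donors' blood cells and might mask killing in pulsed Tfh too. Where the control bispecific arm falls clearly below vehicle, keep the participant in, but treat a null as inconclusive.

If Tfh are too few for three arms, use total node memory CD4s and accept the broader claim. Either way, expect some negative wells, and draw conclusions from paired results across participants.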